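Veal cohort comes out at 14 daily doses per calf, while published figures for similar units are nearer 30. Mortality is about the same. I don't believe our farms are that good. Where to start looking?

Start with group treatments given in milk. They make up most veal antimicrobial use, and two missed courses of about eight days would close your gap. Starter medication is especially easy to miss because it may be logged with the feed or supplied by the integrator. For three or four completed batches, compare your records with prescriptions and with vet and supplier invoices, from just before arrival to slaughter. Do this even if the feed invoices match the farmer's account, as both can miss premix bought directly from the vet. If the invoices show more product, rebuild your totals from them.

If the quantities agree, look at the calculation. Using 160 kg for calves treated at 60 to 80 kg cuts the dose count by half or more. Recalculate one batch using the exact weights, daily doses and handling of long-acting and combination products behind the published figure. Check too whether that 30 is per calf or per animal-year, since 14 over a six-month cycle is about 28 a year. That takes five minutes, so do it while waiting for invoices.

Then check that your denominator excludes calves with unfinished or partly recorded cycles.

If 14 survives all that, it may be real, particularly against older publications, as veal use has fallen substantially in several countries. Similar mortality tells you little either way, so compare with a recent national benchmark.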